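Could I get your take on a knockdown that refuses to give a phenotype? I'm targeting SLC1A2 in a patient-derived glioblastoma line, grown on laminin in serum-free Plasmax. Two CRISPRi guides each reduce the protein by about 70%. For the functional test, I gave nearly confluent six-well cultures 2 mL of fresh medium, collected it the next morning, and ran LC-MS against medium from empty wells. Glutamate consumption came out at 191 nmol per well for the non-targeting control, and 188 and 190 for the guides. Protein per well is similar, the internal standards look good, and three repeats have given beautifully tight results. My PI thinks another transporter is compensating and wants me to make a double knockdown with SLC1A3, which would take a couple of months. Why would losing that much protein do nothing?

Your assay has almost certainly run out of glutamate. Plasmax contains about 98 µM, so 2 mL supplies roughly 196 nmol, and all three cultures consumed 96 to 97% of that. Glioblastoma monolayers grown this way can clear it within about 3 hours, so a knockdown could take it up much more slowly and still finish by morning, which would also explain the tight repeats. Clearance isn't that fast in every culture, so check the timing in yours. I'd hold off on the double knockdown until you have measured a rate.

- Check the existing LC-MS data first. If only 2 to 4 µM remains in the spent medium, that confirms the ceiling.
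- Run a time course with the same setup, including the empty wells, taking 20 µL at 0, 10, 20 and 30 minutes, then 1, 2, 4 and 8 hours. Compare slopes per mg of protein over the period before the control has used about 20 to 30%, which may be under an hour. If it goes too quickly, use fewer cells or more medium. Avoid adding extra glutamate, which can favour lower-affinity routes.
- For a cleaner measure of transport, replace the glutamate with 100 µM 13C5 glutamate for 2, 5 and 10 minutes, wash quickly in ice-cold PBS and measure intracellular label. This separates uptake from release, including export through xCT.

If the initial rates still match, inhibitors can test your PI's idea within a week. Treat control and knockdown cells with about 300 µM dihydrokainate for SLC1A2, 10 µM UCPH-101 for SLC1A3, both together, or 1 µM TFB-TBOA as a broader EAAT blocker.

- If dihydrokainate does little in the controls, SLC1A2 was never a major route in this line.
- If it inhibits control and knockdown uptake by a similar, substantial amount, the remaining protein may be maintaining the surface pool. Check by surface biotinylation, and consider a stronger knockdown or knockout.
- If the amount of uptake blocked by UCPH-101 increases in the knockdowns, SLC1A3 is compensating, and the double knockdown becomes worth the two months.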